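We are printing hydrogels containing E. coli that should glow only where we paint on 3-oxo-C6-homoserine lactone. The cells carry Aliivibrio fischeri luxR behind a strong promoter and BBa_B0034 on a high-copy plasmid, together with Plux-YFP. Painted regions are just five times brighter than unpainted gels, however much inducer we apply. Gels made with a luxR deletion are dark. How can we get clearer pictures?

Washed-out patterns like these can arise when LuxR is so plentiful that it activates Plux unaided, while its overproduction limits peak YFP. Extra inducer fixes neither problem. Lower LuxR translation about a hundredfold using BBa_B0033, and test a weaker version too, keeping YFP translation strong. Blank areas should darken, and painted ones may brighten. This expectation rests on the relative BjaR, so check dose responses in your gel. The half-maximal dose will probably climb. Choose the highest-contrast strain for which you can deliver ten to twenty times that dose.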